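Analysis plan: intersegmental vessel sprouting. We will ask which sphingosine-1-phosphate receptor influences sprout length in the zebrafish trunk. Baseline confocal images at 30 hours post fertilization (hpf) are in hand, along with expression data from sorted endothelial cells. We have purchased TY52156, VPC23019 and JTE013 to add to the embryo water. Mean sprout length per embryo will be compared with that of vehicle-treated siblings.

Drug targets will be assigned by overexpression rescue, because mammalian labels can mislead in zebrafish. Limited evidence suggests that TY52156 (100 µM), nominally an S1PR3 antagonist, selectively blocks S1pr1, that VPC23019 (50 µM) blocks S1pr1, S1pr2, S1pr3a and S1pr5a, and that JTE013 (50 µM) fails to rescue S1pr2 overexpression. We will inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hpf, and compare the fractions affected. Sprouting comparisons will use a drug and dose rescuing only the intended receptor, with conclusions confirmed by transient CRISPR knockout.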